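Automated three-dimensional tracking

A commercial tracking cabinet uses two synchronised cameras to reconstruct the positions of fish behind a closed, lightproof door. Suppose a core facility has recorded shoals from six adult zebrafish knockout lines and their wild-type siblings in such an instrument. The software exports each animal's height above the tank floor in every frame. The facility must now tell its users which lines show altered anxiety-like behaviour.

The facility needs a second set of recordings, made outside the cabinet. A mutant that hugs the floor when the room is visible can swim normally once shut in, and precise tracking cannot recover behaviour that never occurred. Keep the cabinet sessions too, since other mutants gather at the surface only when enclosed. Wild types may behave alike in both places, so they validate neither.

Move the tank and cameras to a table in the middle of the room, leaving the tank uncovered. Keep the water depth and, if possible, the brightness unchanged. For every line, record fresh shoals of ten in each location, allowing five minutes to settle and ten for filming.

Convert heights into each shoal's average occupancy of the top, middle and bottom thirds. With shoals as replicates, calculate D = mutant mean − wild-type mean, then test D(exposed) − D(enclosed). Report no effect only when confidence intervals exclude a meaningful difference in both locations.

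Evidence for masking comes from one gene family in one laboratory. These recordings will show whether it affects the facility's lines.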